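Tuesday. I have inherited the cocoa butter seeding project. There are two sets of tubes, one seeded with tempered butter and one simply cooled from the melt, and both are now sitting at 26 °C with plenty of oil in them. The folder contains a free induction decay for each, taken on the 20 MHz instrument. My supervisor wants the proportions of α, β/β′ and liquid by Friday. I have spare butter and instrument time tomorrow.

My first instinct is three phases, three functions. But if a single sinc fails to capture the β/β′ shape, where does the remainder go? Probably into the α Gaussian, pulling its time constant to 8–10 µs. I could report a fifth of the signal as α with none present, and in tubes this oily I could name the wrong main form.

So the existing files won't do. Tomorrow I'll collect about 100 µs of FID running into a CPMG train that follows the liquid all the way down, which helps tell oil from semisolid. I'll run replicates, since scatter reaches several percentage points at low solids.

The important part is fencing in each class. I'll allow α just 20 Gaussians, exp[−½(t/T)²], in equal steps from 11 to 13 µs. β/β′ needs two families. One is exp[−½(Bt)²]·sin(At)/(At), with 40 equal-step A values from 0.145 to 0.190 rad/µs. The other, for its non-oscillating signal, is exp(−t/T) at 100 values from 17 to 45 µs. Semisolid gets another 100 exponentials from 50 µs to 2 ms, and liquid gets 100 from 2 ms to 1.2 s. All three exponential grids are logarithmic.

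I need a well-tempered tube to settle B. I'll scan for the smallest residual, probably at 0.060–0.067 µs⁻¹, and freeze it there. Then non-negative least squares on the whole decay finds the amplitudes and nothing else. I'll total them by class, merge the β/β′ families, normalise to the grand total and show semisolid separately.

How would I catch a wrong answer? I'll fit each FID by itself to S·exp[−½(t/T)²]·sin(At)/(At) + L·exp(−t/TL), everything positive and floating, and compute M₂ = 1/T² + A²/3. Mostly α should give about 0.007 µs⁻², whereas β/β′ gives 0.014–0.016.

Friday's report must say that these are semi-quantitative and cannot distinguish β from β′. The approach has had little testing, so I'll book diffraction for both sets.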